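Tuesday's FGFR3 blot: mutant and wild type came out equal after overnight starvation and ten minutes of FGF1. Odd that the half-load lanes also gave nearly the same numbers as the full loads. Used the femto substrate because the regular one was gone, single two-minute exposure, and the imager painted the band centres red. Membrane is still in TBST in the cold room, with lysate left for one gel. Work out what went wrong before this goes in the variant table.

The exposure was saturated. Red band centres mark pixels at the detector's limit, and half loads reading like full loads confirm that the signal was outside the linear range. Two minutes with femto was too much, so Tuesday's numbers can't tell me whether mutant and wild type differ. The table entry stays pending.

I'll reimage the membrane first, since that costs no lysate. I'll wash it in fresh TBST, add regular ECL (borrowed if necessary), and take exposures from one second upward. With only femto available, I'll start at a fraction of a second without binning. An image counts only if nothing is red and the half loads read about half after background subtraction.

If the bands are hollow or brown, or still don't scale, I'll run the last gel with about a quarter of the protein, a twofold dilution series, regular substrate and more dilute secondary. Phospho signal gets normalised to total FGFR3, which must pass the same checks.

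I'll include unstimulated lysates if I have them, because an activating mutant may differ mainly at baseline. If the stimulated samples still match, the entry is "no difference after 10 minutes of FGF1, one experiment", with no wild-type-like call until I've compared them without ligand.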